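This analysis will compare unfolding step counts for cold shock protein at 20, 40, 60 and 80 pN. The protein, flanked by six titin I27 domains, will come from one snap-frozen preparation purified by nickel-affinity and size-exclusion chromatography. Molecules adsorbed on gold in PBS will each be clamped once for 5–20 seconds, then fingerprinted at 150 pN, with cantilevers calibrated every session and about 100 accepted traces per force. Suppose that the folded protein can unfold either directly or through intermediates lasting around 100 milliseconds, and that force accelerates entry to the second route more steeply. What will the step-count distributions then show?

The two routes compete for the same folded state, so the chance of taking either is its entry rate divided by the sum of both rates. Because force accelerates entry to the intermediate route more steeply, that route's share will grow with force. Pauses of around 100 milliseconds are long compared with a typical clamp response of a few milliseconds, so most will appear as distinct plateaus. Steps will be counted in traces with the I27 fingerprint, and their sizes should sum to the single-step extension at the same force.

Since each molecule is clamped only once, could the pattern instead reflect differences among molecules or sessions? To create a trend, those differences would have to track the chosen force. Every force samples the same preparation, accepted traces pass the same fingerprint test, and calibration errors of roughly 10% are small beside a fourfold force range. Such variation may add scatter, but is unlikely to produce an ordered shift. With 100 traces, each proportion has a standard error of at most five percentage points, enough to resolve a change of roughly 20 points across the range.

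The distributions will therefore shift towards higher step counts as force rises. Single-step events will be most frequent at 20 pN, and traces with two or more steps will take a growing share at 40, 60 and 80 pN.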